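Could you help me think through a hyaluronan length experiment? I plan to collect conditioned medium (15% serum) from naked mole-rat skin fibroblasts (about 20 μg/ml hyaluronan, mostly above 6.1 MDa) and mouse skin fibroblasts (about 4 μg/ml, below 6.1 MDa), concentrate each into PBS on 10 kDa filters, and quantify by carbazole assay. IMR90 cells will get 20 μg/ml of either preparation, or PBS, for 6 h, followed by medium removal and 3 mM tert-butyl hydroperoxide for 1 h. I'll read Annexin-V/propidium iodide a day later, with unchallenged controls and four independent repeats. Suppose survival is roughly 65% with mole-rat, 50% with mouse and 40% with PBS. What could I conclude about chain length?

A 10 kDa filter removes salts and small metabolites but retains nearly everything large, including albumin, serum glycoproteins, proteoglycans, vesicles and most secreted proteins. Medium with 15% serum contains roughly 5 mg/ml of protein, hundreds of times more than its hyaluronan. Your preparations will therefore be concentrated conditioned medium in which hyaluronan is a minor component.

Could that other material account for the result? It would matter little if both arms received the same amount and kind, but they will not. Reaching 20 μg/ml takes five times as much mouse medium, so the mouse arm gets roughly five times the serum protein, and each arm carries its own species' secreted factors. Carbazole adds another difficulty, because it detects uronic acids in other glycosaminoglycans and gives some colour with glycoprotein sugars. The true hyaluronan doses may well be unequal.

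Removing the medium before the challenge limits direct peroxide scavenging, but six hours is enough for proteins to alter survival signalling and antioxidant defences. Extra serum might protect the mouse arm and narrow the gap, while a protective mole-rat factor or an overestimated mouse dose would widen it. Either of the last two could plausibly produce 15 percentage points.

You could conclude that the mole-rat concentrate protects better than the mouse concentrate, assuming the repeats agree. You could not attribute that to chain length, or even to hyaluronan.

To test length, purify the hyaluronan by protease digestion, extraction and precipitation, and quantify it with a hyaluronan-specific method. Then split one mole-rat preparation, partially digest half with Streptomyces hyaluronidase, and give the other half inactivated enzyme and identical handling. Confirm sizes on an agarose gel and compare equal masses, including a fully digested portion to reveal any protection from residual impurities. If shortening alone reduces protection within the same preparation, you have good evidence that length matters.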